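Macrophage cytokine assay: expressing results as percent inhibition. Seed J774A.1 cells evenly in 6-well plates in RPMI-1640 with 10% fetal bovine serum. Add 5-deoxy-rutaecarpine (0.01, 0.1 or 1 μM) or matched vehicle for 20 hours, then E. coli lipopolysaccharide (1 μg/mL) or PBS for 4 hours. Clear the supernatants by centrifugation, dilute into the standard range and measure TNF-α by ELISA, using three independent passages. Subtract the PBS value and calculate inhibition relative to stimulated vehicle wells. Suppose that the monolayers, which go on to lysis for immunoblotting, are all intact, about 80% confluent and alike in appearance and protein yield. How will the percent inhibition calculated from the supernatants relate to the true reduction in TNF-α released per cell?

The TNF-α in your supernatant depends on how many cells are present and how much each releases, so I would first ask whether the compound, alone or with lipopolysaccharide, kills cells or slows their growth. To mimic 30% inhibition, it would have to remove roughly 30% of the producing cells. That would show in confluence, appearance or protein yield, and yours are alike. Hidden death on that scale in intact, washed monolayers is unlikely.

After synthesis, some TNF-α stays inside cells or on their membranes, but that fraction is properly excluded from a measure of release. Some released cytokine is taken up or degraded, although over four hours in serum-containing medium this should be modest and proportionally similar across wells, cancelling in the ratio. Centrifugation leaves soluble TNF-α in the supernatant. The compound does travel into the ELISA, but at no more than 1 μM before dilution it is unlikely to disturb antibody binding, and washing removes it before colour development.

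Your percent inhibition should therefore closely match the true reduction in lipopolysaccharide-induced TNF-α released per cell over those four hours, within ordinary assay error. With equal medium volumes and comparable monolayers, cell number cancels, and no further correction is needed.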